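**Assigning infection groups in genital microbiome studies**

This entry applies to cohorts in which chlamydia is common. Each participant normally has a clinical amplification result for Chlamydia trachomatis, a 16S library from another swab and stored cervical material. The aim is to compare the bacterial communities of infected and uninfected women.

Chlamydial reads can arise in test-negative women when the diagnostic swab misses an infection, however good the assay's detection limit.

1. Search every library and keep these reads, because at two-thirds prevalence and 95% sensitivity, about 9% of negatives are infected.
2. Confirm by replicate, specific qPCR on separately extracted specimens, which bypasses library cross-talk. Expect most to confirm.
3. Include blanks and women negative by both methods, because that expectation rests on sparse evidence.
4. Reclassify confirmed women so they leave the controls, and save their original labels for a sensitivity analysis.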